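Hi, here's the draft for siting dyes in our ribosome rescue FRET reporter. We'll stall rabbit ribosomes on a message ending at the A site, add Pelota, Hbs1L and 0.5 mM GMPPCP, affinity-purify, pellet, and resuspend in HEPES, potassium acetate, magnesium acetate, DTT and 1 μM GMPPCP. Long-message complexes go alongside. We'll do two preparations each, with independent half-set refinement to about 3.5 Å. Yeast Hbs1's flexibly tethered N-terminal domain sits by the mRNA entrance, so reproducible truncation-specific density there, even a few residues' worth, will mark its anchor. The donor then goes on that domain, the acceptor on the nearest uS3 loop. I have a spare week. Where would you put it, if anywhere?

The dye positions depend on identifying a patch of density that may be only a few residues long. At about 3.5 Å overall, and probably worse at a flexible surface, such a fragment is unlikely to reveal its sequence. Its tether will probably be invisible too, so it cannot be traced back to the body of Hbs1L. Its identity would rest on the yeast position and the long-message comparison.

Does that comparison isolate Hbs1L? Truncating the message also empties the mRNA entrance, exactly where you intend to look. A flexible segment of a nearby ribosomal protein, such as uS3 or eS30, could settle into the vacated space, or a copurifying protein could bind there. Either would give truncation-specific density. Two preparations and independent half-sets would establish that the feature is real, but these alternatives would reproduce just as well. The yeast arrangement makes your assignment plausible without excluding them.

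Might the week be better spent on the drop to 1 μM GMPPCP? Probably not. The complex is loaded at high concentration, nucleotide should exchange slowly from the ribosome-bound factor, and loss of Hbs1L would be obvious in the maps. Pushing the resolution is also a poor bet, since a slightly sharper fragment could remain anonymous.

Misassignment is the risk that would pass unnoticed. A donor on a domain that never docks there could still give some FRET because it is tethered nearby, and you could mistake that signal for docking.

I would spend the week making and imaging the same truncated-message complex with Hbs1L lacking its N-terminal domain. Compare it with the full-length complex at matched resolution, using particles with clear Pelota and GTPase density so that failed binding cannot explain a difference. If the entrance density disappears, the assignment is well supported and you can place the dyes as planned. If it persists, it cannot be taken as that domain's anchor, and I would move the pair to the ordered body of Hbs1L and a neighbouring ribosomal site.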